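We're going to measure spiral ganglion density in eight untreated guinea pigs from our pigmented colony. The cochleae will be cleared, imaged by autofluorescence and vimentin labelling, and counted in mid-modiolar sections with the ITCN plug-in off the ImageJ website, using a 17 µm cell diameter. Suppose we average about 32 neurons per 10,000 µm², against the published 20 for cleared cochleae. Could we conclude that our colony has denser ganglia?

You would be comparing your software's output with a number produced elsewhere. Programs that share a name need not share a cutoff for what they detect, and any difference between the cutoffs will look like a difference between the specimens.

Here that would favour your colony. Of the two versions of ITCN, the one you name reportedly lacks a threshold control and works at 0.0. Even with the right cell diameter, it returns around 1.6 times the manual count, probably by taking weak intensity peaks for neurons. An ordinary density of 20 would therefore read as about 32, which accounts for your whole supposed effect.

Count the images with the version from the Center for Bio-Image Informatics at UC Santa Barbara, at threshold 0.1, and find out what the published work used. If you can only get counts at 0.0, multiply the whole-cochlea mean by about 0.63, which turns 32 into roughly 20. That factor rests on limited evidence, so it is better to derive your own: have some of the same areas from each turn counted blind by hand, and divide the manual total by the automated one. Claim a denser ganglion only if the excess survives, and report the plug-in's source, threshold and any correction.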